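When people attend to one of two talkers, even half-second pauses evoke strong cortical EEG responses that depend on attention. Deconvolution smears these responses into a slow shift in the temporal response function (TRF). The shift starts well before zero lag and continues past it, where it could be mistaken for a brainstem attention effect. Zero the EEG during long pauses before deconvolving.

Balancing narrators is also insufficient. Even during passive listening, different stories from one narrator can give brainstem cross-correlation responses that differ nearly twofold on average, though the gap can be much smaller. When the competing story also changes, either story's acoustics could be responsible.

1. Present every passage once attended and once ignored, counterbalancing order.
2. For brainstem responses, filter the continuous 10 kHz EEG causally at 30–2000 Hz (first-order Butterworth), then epoch and correct clock drift.
3. With pauses capped at 500 ms, find silences exceeding 490 ms in each talker's separate audio.
4. Zero the EEG wherever either talker has such a silence. Preserve timing, and use the same masked EEG for both TRFs.
5. Build each talker's regressor by summing modeled auditory nerve firing rates across characteristic frequencies and resampling to the EEG rate.
6. For each condition, compute `TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, summing and averaging over trials. X and Y are the regressor and masked EEG spectra, and b is inverse EEG variance, normalized to sum to one. Shift the TRF later by the model's latency (2.75 ms, though models vary).
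7. Confirm that the baselines agree at negative lags, then compare wave V (the 4–9 ms maximum after zero-phase 500 Hz low-pass filtering). Assess null results with Bayes factors.

With these controls, expect attention to change cortical responses but not detectably change wave V. Evidence against a larger wave V is moderate with both talkers in both ears and inconclusive with one per ear. This isn't a like-for-like comparison, and shorter, noisier recordings could explain the difference.

The shift occurs in normal-hearing adults hearing two resynthesized ("peaky") audiobooks in both ears. It appears with auditory nerve model regressors and is larger with glottal pulses. Do not assume that shorter gaps are safe or that this mask suffices for uncapped pauses. Leave the EEG unmasked when studying pause responses themselves.

If your material differs, choose the threshold by averaging unmasked EEG around pauses of different lengths, and inspect both TRFs at long negative lags. If a shift survives masking, first try extending the mask over the response to resumed speech.

By default, use identical passages in both conditions and zero the EEG during either talker's long pauses.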